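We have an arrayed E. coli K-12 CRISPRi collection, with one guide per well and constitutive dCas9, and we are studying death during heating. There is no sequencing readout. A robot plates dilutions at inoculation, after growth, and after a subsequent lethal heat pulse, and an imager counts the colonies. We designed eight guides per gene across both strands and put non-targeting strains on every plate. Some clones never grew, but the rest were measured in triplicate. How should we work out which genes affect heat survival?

Start by checking which clones never grew. I suspect many carry guides that pair with the coding strand of essential genes, especially ribosomal genes. Such guides repress strongly, and constitutive dCas9 eliminates those clones in wells just as it does in a pool. Their template-strand counterparts repress only mildly. For very dosage-sensitive genes, these are viable partial loss-of-function strains, so dismissing them as failed designs would leave you blind to much of the translation machinery.

Here is how I would handle the plates.

1. Add the targeted strand to your plate map, and summarize the two classes separately. Only non-targeting wells should define the null.
2. From dilution-corrected counts, calculate growth as log2(preheat/inoculum) and survival as log2(postheat/preheat). Subtract the corresponding control mean on each plate.
3. Set a minimum preheat colony count at the point where triplicates become inconsistent. Use coding-strand clones for genes with at least two above it.
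4. Where an essential gene's strong clones are missing, substitute its template-strand clones and say so in the results. Unchanged survival leaves the question open, as repression could be negligible.
5. Average survival across the chosen guides and compute Z = (gene mean − null mean)/null standard deviation. Apply Mann-Whitney tests against the control guides with multiple-testing correction, remembering that a few guides give limited power.
6. Graph template-strand clones by functional class. Most should resemble controls, which can obscure a coordinated ribosomal shift if everything is viewed together.

Look for higher survival across the translation group, whereas cell wall or replication clones may fare worse. Protection has direct support only for antibiotics in one species, so it remains a prediction for heat.

Your absolute counts help here, because they measure killing without the false enrichment that unequal doublings cause in pools. Check protected clones for a modest growth cost, then repeat the assay with inducible knockdowns set to about 50–90% of control fitness without heat. Where possible, pick genes that come last in their operons.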